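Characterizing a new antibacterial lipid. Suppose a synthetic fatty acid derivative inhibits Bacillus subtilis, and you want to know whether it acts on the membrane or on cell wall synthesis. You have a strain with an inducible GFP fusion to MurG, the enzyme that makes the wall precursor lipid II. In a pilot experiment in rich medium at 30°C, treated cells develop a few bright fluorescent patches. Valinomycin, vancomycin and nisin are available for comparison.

The patches cannot settle the question, because all three reference drugs produce them. What distinguishes the drugs is the fluorescence outside the patches.

Untreated growing cells carry MurG in many small foci that follow fluid membrane domains. Depolarization might be expected to scatter it, but MurG apparently binds without the membrane potential. Depolarization instead clusters MreB, which is thought to gather some domains and leave others intact.

| Drug | Action | Signal besides large foci |
|---|---|---|
| Valinomycin | Depolarizes | Small foci persist, dwindling with time |
| Vancomycin | Binds lipid II | Small foci vanish |
| Nisin | Binds lipid II and forms pores | Signal also moves into the cytosol |

To place your compound, proceed as follows.

1. Titrate every drug to slow exponential growth by 50–70% without lysis. Start valinomycin near 10 µg/mL with 300 mM KCl, and include a matching medium control.
2. Treat at an OD600 near 0.3, since the native pattern varies with growth phase.
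3. Image at 10 and 30 minutes, rejecting cells that have lost phase density.
4. Record large foci, small foci and cytosolic signal separately, and compare them with the references. The fluid-domain dye DiIC12 should show similar clustering.
5. Test depolarization with both DiSC3(5) and GFP-MinD. Compounds can interfere with the dye, and MinD responds to some non-depolarizing drugs.
6. Overlay two GFP-MreB images taken 30 seconds apart. Complete overlap indicates arrested wall synthesis, as with vancomycin and nisin, whereas movement continues under valinomycin. Judge only unclustered, membrane-bound MreB, because membrane-active drugs can create static clusters.

Rest the mechanism on steps 5 and 6, which are more specific. The MurG patterns are qualitative, represent one drug per class, and have inferred explanations. MurG has also been described as insensitive to depolarization, so reproduce the reference patterns yourself, especially if you change the ionophore, growth conditions or species.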